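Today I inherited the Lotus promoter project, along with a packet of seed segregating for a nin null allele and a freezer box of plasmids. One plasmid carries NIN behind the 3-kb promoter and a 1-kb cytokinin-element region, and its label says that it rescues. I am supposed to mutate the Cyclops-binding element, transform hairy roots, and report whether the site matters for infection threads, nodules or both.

That label only tells me that some rescue occurs. With so little flanking DNA, I would expect the mutation to remove nodules as well as root hair threads, and I would wrongly call the site essential for organogenesis. A 5-kb region rescues more fully and keeps making nodules despite the mutation. I will therefore go back to genomic DNA and amplify the 472-bp core with about 2.4 kb upstream and 2.2 kb downstream. Both promoter versions will get that fragment, and I will record threads, total nodules and infected nodules separately.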